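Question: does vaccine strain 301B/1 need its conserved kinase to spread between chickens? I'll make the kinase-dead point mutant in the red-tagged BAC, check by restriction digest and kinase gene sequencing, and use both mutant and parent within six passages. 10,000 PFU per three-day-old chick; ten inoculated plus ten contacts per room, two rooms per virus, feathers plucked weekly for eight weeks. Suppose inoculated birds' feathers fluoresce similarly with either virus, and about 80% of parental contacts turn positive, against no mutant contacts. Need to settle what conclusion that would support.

Comparing a BAC mutant with its parent assumes that the rest of the genome stays put. Does ours? Marek's-type viruses can lose transmissibility in culture, where nothing selects for it. A small lesion in a gene such as glycoprotein C would escape our digest and kinase sequencing, and could leave feathers bright.

How likely is that? The lesion would have to arise during mutagenesis or take over within six passages, spare replication and abolish spread. Culture-driven loss usually takes much longer, and the same backbone transmits after matched handling. It is possible, but much less likely than our intended mutation, especially as this kinase is needed for spread in the related Marek's disease virus.

We also assume that fluorescence reveals infection with either virus. The inoculated birds support that, and eight weeks allows ample time for contacts to convert.

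So roughly 16 of 20 contacts against none, across two rooms each, supports the conclusion that 301B/1 needs its kinase for detectable natural spread, but not for reaching feather follicles after injection. A repaired revertant or whole-genome sequencing would close the remaining gap. We can't say whether shedding or establishment in the recipient fails, or exclude rare transmission.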